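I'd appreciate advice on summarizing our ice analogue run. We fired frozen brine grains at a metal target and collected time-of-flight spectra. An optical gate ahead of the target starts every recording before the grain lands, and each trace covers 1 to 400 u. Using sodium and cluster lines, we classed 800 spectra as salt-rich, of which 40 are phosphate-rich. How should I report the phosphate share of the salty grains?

Use all 800 spectra. Phosphate grains can go missing from a salt-rich class when arriving Na⁺ starts the recording, because the line needed to classify them is then lost. That would call for counting only impact-triggered events. Your optical gate starts every trace before any impact ions form, so sodium is captured for all subtypes alike.

The ordinary proportion therefore applies: p = 40/800 = 5.0%, with standard error √[p(1−p)/800], or about 0.8 percentage points. Report those figures together with the counts and your classification criteria.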